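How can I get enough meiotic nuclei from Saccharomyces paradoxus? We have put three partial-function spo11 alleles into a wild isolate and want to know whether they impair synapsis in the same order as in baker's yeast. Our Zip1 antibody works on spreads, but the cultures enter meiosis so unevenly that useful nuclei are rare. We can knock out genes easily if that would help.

Find the prophase nuclei with a Red1 co-stain and scan more spreads. The tempting knockout is NDT80, but it could change the very order you want to measure. In S. cerevisiae, prolonged arrest lets certain severe spo11 mutants form synaptonemal complex (SC) in nearly all nuclei, whereas others scarcely respond. Treating every strain alike does not fix that, and you might mistake the result for a species difference.

First verify that your Red1 antibody works in this species. Sporulate isogenic homozygotes at a single temperature, and use a pilot series to harvest each when Red1 staining and SC peak. Among at least 100 Red1-positive nuclei, count those with two or more Zip1 lines as partial and those with lines throughout as full. Report (partial + full) / Red1-positive nuclei and full / (partial + full), then check adjacent harvests for the same order.

The evidence for this bias comes from long, cold arrest in one S. cerevisiae background. To learn its size in your isolate, run arrested and unarrested cultures side by side.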